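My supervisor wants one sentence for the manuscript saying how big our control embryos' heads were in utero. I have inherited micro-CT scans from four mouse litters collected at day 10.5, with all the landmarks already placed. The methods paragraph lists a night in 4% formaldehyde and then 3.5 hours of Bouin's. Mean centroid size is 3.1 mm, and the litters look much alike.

I can't call 3.1 mm the living size. Bouin's may have left these heads only about three quarters as long, a bigger loss than the 10–20% I would have guessed. Similar litters prove nothing, since all had the same treatment. Centroid size scales linearly, so I simply divide by the retained fraction: 3.1 / 0.735 ≈ 4.2 mm. My sentence will include that whole calculation. Reports from elsewhere are inconsistent, so I'll landmark matched photographs of a few new embryos, fresh and then processed, to see whether our ratio agrees.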